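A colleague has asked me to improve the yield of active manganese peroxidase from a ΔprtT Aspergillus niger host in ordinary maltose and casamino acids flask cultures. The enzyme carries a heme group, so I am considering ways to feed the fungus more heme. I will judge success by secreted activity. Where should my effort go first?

Try a heme-free protein first: 5 g/L soy or 7.5 g/L skim milk, from an autoclaved stock. Either gives a ΔprtT host at least the boost of 2.5 g/L hemoglobin, for reasons still unproven. Going straight to heme could waste my effort, as hemin may do nothing.

Experience differs between labs, so I will include unsupplemented, filtered-hemoglobin and fresh-hemin flasks, each corrected against the untransformed host in that medium. I will keep soy or milk if it rivals hemoglobin, and otherwise use whatever gives the most activity.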